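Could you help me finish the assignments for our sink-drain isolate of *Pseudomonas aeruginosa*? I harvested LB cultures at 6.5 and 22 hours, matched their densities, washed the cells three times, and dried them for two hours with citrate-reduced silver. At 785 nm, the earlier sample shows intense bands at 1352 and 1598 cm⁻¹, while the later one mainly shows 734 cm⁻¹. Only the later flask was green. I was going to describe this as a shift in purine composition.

Test the earlier spectrum for pyocyanin before writing that. Drying apparently releases what cells held at harvest, so washing cannot exclude a secreted pigment. It can dominate late exponential cells and be negligible in cells from older, greener broth.

Compare both full spectra with pyocyanin and nucleobase standards on your colloid. Repeat at roughly 3, 6 and 24 hours with matched densities. Measure the filtered final wash and supernatant from undried cells mixed with colloid. Pigment bands confined to dried cells support release. Evidence is limited, so confirm your isolate's timing on three days.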